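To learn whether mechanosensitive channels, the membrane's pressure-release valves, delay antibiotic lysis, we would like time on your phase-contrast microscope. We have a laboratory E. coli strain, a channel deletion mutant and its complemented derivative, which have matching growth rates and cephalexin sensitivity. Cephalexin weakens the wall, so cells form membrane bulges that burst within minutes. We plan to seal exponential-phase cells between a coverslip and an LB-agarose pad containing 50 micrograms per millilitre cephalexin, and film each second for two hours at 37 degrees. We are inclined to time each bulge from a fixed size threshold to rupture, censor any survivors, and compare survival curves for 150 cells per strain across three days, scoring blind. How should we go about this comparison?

Bulges that last minutes will span a hundred or more frames at one image per second, so timing error should be around a percent. Starting the clock at the bulge also separates the stage where pressure release could help from the earlier wait for wall damage. A fixed threshold could miss bulges that burst while tiny, but the initial protrusion usually forms within seconds and then swells more slowly, so most should be captured. Matching growth and drug sensitivity make unequal wall damage an unlikely explanation for any difference.

Sealing the pad makes me think about oxygen. Air-saturated medium holds about 0.2 millimolar, so a pad of, say, 100 microlitres contains 20 nanomoles. A hundred thousand cells, each using roughly ten femtomoles an hour, would consume two nanomoles over the film. Even allowing for filament growth, that leaves a margin at the sparse densities needed to follow single cells. The seal also limits evaporation, which would otherwise raise osmolarity and change the very pressure being studied.

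The agarose might support bulges mechanically and lengthen their lives. However, it is a porous gel that lets water and solutes pass, and all three strains encounter the same support. It could shift absolute lifetimes, but I see no reason for it to create a difference that disappears on complementation. The channels respond to membrane tension, which swelling supplies without any external osmotic shock.

Statistically, 150 ruptures per strain give a standard error on the log hazard ratio of about the square root of two over 150, or 0.12. That should detect a hazard difference of roughly forty percent, with the three days showing whether it repeats. Censoring handles bulges still intact when filming ends, and blind scoring protects the threshold judgement.

Please go ahead with the comparison as you have described it. I am reasonably sure it will give a fair test, with protection appearing as earlier rupture in the mutant and restored survival after complementation.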